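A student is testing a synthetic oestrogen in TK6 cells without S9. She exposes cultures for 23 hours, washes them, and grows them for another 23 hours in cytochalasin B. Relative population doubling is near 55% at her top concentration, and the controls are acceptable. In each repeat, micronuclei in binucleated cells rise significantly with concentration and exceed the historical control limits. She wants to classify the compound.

**1. What is the usual approach, and how can it fail?**

Exposure usually stops at about 24 hours. That can miss oestradiol, which slows cycling, even with recovery and adequate toxicity. Before calling similar compounds negative, expose for 48 hours, wash, and give 23 hours in cytochalasin B.

**2. Does that concern apply here?**

No. It concerns missed responses, and her schedule has already revealed a clear one at acceptable toxicity.

**3. What should she do?**

She should report the compound as positive without S9 after 23 hours. Longer exposure is unnecessary.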